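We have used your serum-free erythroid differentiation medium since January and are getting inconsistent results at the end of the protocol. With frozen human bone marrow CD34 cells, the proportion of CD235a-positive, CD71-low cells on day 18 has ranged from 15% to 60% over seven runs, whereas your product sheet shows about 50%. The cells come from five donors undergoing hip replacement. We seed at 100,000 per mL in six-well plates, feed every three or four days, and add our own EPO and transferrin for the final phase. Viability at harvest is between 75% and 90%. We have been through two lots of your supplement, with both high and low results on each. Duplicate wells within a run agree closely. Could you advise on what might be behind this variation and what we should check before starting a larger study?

The likeliest cause is variation in the starting cells. Close duplicates argue against pipetting error, and high and low results on both lots make the supplement unlikely. I would check the following, in order.

1. Donor and vial quality. Marrow from hip replacements varies in progenitor content and maturation speed. Group your seven runs by donor, and record post-thaw viability, CD34 purity and fold expansion. Agreement between repeats of a donor would support this explanation.

2. Cell density. Fast-growing cultures can exhaust the medium over four days. Count every two days and dilute to the protocol's range, typically 100,000 to 500,000 per mL during early expansion and around one million during final maturation.

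3. EPO and transferrin. Confirm that you use iron-saturated holo-transferrin, and keep to one lot of each, with single-use EPO aliquots. Published protocols commonly use 1 to 3 U/mL EPO and 500 to 1,000 micrograms per mL holo-transferrin late in culture, but follow the product sheet where it specifies amounts.

4. Harvest timing and gating. CD71 falls late, so a short delay in maturation can greatly change a day 18 result. Sample on days 15, 18 and 21 with fixed gates, a viability dye and a DNA stain, and confirm with cytospins. Make sure your scatter gate retains small reticulocytes.

The quickest test is to run your best and worst donors side by side with identical reagents, comparing your current feeding with controlled density. A persistent gap points to the cells, a narrowing gap with controlled density points to feeding, and catching up by day 21 indicates slower maturation. If they agree under both conditions, suspect earlier thaws, additives or staining.

For the larger study, prequalify donors, reserve reagent lots, compare treatments within each donor, and include a banked reference donor in every run. If that reference also varies, please send us your lot numbers, growth curves and flow plots so we can investigate.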